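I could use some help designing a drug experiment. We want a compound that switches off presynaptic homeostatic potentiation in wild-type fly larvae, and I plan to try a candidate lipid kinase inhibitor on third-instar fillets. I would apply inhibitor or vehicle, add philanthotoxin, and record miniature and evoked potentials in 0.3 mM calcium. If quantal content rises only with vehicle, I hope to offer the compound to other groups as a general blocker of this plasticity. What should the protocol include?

Above all, it should include recordings at 1.5 mM calcium. Larvae lacking the lipid kinase Pi3K68D show no potentiation at your concentration, yet compensate fully at that roughly physiological one. They induce the response normally but need more calcium to express it. Such recovery is known for genetic disruptions of one endosomal pathway. Your compound may or may not behave that way, and recordings at 0.3 mM cannot tell you.

1. Make HL3 with 0.3 mM and with 1.5 mM calcium, keeping magnesium at 10 mM in both.
2. Use two-electrode voltage clamp throughout, which avoids nonlinear summation of large responses. If you recorded potentials in one saline and currents in the other, the change of method could contribute to any difference.
3. In each saline, run vehicle alone, vehicle with philanthotoxin, inhibitor alone, and inhibitor with philanthotoxin. Apply philanthotoxin at 15 μM for 10 minutes, and keep the inhibitor's dose and timing fixed.
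4. Work out quantal content for every muscle as mean evoked current divided by mean miniature current.
5. Compare each philanthotoxin group with its own partner, matched for inhibitor and calcium. Complete compensation means that half-sized miniatures are offset by twice as many quanta.
6. Compare inhibitor alone with vehicle alone in both salines. Normal baseline release at 0.3 mM does not guarantee it at 1.5 mM.
7. Should potentiation return, add 0.7 and 1.0 mM to find where. Also incubate with inhibitor and philanthotoxin at 0.3 mM, then raise calcium to 1.5 mM with the inhibitor still present and record straight away. Full compensation would point to an effect on expression.

Give other groups the calcium range you tested, and describe a block that disappears as calcium-sensitive. Offer the compound as a blocker across that range only if it prevents potentiation at both concentrations while the vehicle groups compensate.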